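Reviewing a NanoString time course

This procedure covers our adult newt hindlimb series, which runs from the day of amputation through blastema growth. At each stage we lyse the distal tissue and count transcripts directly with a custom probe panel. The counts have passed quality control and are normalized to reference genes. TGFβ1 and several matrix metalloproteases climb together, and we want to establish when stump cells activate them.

1. Run whole blood on the panel. Newt red cells have nuclei, express these genes and BMP2, and gather in stump and blastema vessels. A rising curve could therefore track their arrival, which reference genes cannot correct.
2. If blood is positive, test purified erythrocytes to rule out leukocytes. Wash cells on a 15 µm mesh, spin those retained through 30% Ficoll at 100 g for 20 minutes, and inspect purity microscopically.
3. Perform in situ hybridization at each stage you interpret. This matters most, because only sections locate the signal. Identify erythrocytes and vessel walls, and include negative controls because red cells autofluoresce.
4. Count an adult globin transcript throughout. Using linear counts, divide the erythrocyte target-to-globin ratio by the tissue ratio to approximate the red cell share. This estimate is unvalidated and assumes circulating and local cells match, so compare it with sections.
5. Describe the curves as whole-tissue enrichment, possibly from erythrocytes or resident cells, until you have checked. Reports from other labs are mixed, and the effect may be absent here.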